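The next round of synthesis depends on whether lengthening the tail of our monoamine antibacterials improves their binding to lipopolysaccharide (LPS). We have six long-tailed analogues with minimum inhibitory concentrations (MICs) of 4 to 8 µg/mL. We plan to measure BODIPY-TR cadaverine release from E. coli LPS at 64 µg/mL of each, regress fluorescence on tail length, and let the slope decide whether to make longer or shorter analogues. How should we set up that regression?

The proposed dose is eight to sixteen times the MIC, and such compounds can lose signal from about twice it. Observed fluorescence equals baseline plus displacement gain minus quenching loss. That loss probably arises in mixed amine–LPS micelles, which LPS-free controls miss. If longer tails quench more, your slope could change sign and misdirect synthesis.

Measure instead at one eighth, one quarter, one half and one times each MIC. Regress responses at one molar concentration where every curve still rises. This range is only thinly supported, so first titrate the longest analogue with LPS to locate its peak.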